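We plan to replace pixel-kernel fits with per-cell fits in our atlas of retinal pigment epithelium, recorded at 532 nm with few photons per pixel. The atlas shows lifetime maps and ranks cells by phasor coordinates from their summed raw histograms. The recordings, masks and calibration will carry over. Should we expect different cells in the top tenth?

Changing an analysis can upset a ranking that looked secure under the old one. Patients ranked by a weakly expressed gene can change places between sequencing pipelines, possibly through differences in assigning scarce reads. In dim retina, fitting pooled cells can lengthen mean lifetimes, perhaps by revealing the slow tail. Reports are mixed, so that needs checking whenever fitted values are compared across methods.

To affect your ranking, however, the changed step would have to feed into it. Your phasors come from raw histograms, masks and calibration, and no fitted value enters the calculation.

Expect exactly the same cells in the top tenth, even if the maps shift towards longer lifetimes. Go ahead with the replacement, and keep ranking by phasors, which repeat much better than single-cell fit components.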